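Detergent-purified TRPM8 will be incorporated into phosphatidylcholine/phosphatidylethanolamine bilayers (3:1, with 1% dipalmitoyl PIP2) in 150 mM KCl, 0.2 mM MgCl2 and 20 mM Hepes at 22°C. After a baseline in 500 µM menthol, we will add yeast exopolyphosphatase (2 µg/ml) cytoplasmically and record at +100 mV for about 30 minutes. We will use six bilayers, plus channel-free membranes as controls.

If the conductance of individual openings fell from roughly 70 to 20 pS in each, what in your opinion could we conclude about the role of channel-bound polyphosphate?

At +100 mV in symmetrical KCl, this change means openings shrinking from about 7 to 2 pA. Because individual openings are measured, fewer active channels or a lower open probability would not explain it, provided the events are long enough to resolve.

Spontaneous deterioration over half an hour deserves consideration, since channel-free membranes cannot reveal it. However, rundown usually appears as rarer openings or abrupt silence, and PIP2 is supplied here to sustain activity. To mimic this result, ageing would have to remove about 70% of the unitary conductance, reaching a similar level after enzyme addition in all six bilayers. That is unlikely, although a heat-inactivated enzyme run would test it directly.

An effect through PIP2 is also improbable. The enzyme cleaves polyphosphate anhydride bonds rather than lipid phosphate esters, and PIP2 loss would mainly alter gating.

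The reasonable conclusion is that polyphosphate accessible from the cytoplasmic side is associated with purified TRPM8 and is needed for its normal, full conductance. The result would not show that polyphosphate lines the pore, since it could instead stabilise the fully open conformation. The remaining 20 pS could reflect either incomplete digestion or conduction without the polymer.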